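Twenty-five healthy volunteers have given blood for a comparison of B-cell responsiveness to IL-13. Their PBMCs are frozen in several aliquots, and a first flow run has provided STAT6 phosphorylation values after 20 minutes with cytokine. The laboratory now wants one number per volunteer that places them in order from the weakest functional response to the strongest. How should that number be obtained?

Use the next-day difference in CD23 between stimulated and unstimulated cultures, and treat pSTAT6 as a supporting measurement. This follows from how each signal arises.

Let F be a donor's amount of full-length IL-13Rα1 and T the amount of the truncated LOR1a isoform. Both support early STAT6 phosphorylation, so quite different mixtures can give similar pSTAT6. Surface staining reflects F + T and cannot resolve them either.

Later gene induction behaves differently. F promotes it, while T induces many targets poorly and antagonizes F. The response thus tends to fall as T/F rises. Since T/F varies among people, ordering by phosphorylation need not order by function, however precise the measurement. The score must come from a later event, such as CD23 expression.

Next consider the baseline. CD23 after stimulation reflects its starting level, its decline in culture and its induction by cytokine. Subtracting the starting level leaves the decline mixed in. An untreated culture of the same age accounts for both unwanted terms, giving:

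**Score = %CD23-positive with IL-13 at 24 hours − %CD23-positive without IL-13 at 24 hours.**

To obtain it:

1. Purify B cells from thawed PBMCs by negative selection.
2. Pilot doses and 24 versus 48 hours on a few donors. If positivity nears 100%, reduce the dose or use background-subtracted median fluorescence.
3. Set up paired cultures, using 20 ng/mL and 24 hours unless the pilot indicates otherwise.
4. Read pSTAT6 in a separate aliquot at 30 minutes.
5. Stain the pairs for viability, CD19 and CD23, score live B cells and rank the donors.
6. Retest both ends from a second vial.

This reasoning has only modest support in donors. Check it by plotting scores against pSTAT6 and measuring T/F in discordant samples by isoform-specific RT-qPCR. Take that RNA when reading CD23, because the ratio drifts during culture.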